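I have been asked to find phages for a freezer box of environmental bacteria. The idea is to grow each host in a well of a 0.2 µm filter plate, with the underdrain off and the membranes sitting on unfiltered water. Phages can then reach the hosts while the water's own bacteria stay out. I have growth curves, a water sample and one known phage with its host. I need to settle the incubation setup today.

Most people would start with a loose lid, hoping that air will help the hosts and evaporation will pull phages upward. But I cannot count on the water below to replace what the wells lose. I would risk lower titres in broth and nothing at all from soft agar. Phages cross without wicking, and even aerobes can support enrichment in closed wells.

So I will seed each host in both broth and 0.5% agar, with 1 mM CaCl2, and then press adhesive PCR film onto every rim without pushing on the membranes. The plate goes on the sample in a lidded tray wrapped with Parafilm. The film may stop evaporation, drainage or both. Breathable film would permit both, so I will leave it in the drawer.

The evidence for the cover choice is thin across hosts, so my first reservoir gets the known phage at 10^6 PFU/mL. Well titre divided by reservoir titre should approach one without hosts and far exceed one with them. If any wells shrink, I will fix the seal before trusting a negative.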